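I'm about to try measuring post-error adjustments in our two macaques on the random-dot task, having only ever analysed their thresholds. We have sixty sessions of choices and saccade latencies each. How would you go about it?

I'd start with post-error slowing and accuracy at matched coherence, then ask whether any change reflects caution or poorer use of the evidence. Sixty sessions should be ample, analysing each monkey separately.

1. Check the task timing. Latencies measure decision time only if the monkeys could respond freely, so with a go cue, concentrate on choices. Note error timeouts too, because they confound outcome with time since the last trial.

2. Rebuild the full trial sequence, including aborts. Keep pairs of consecutive completed trials within a session, dropping correction trials and anticipatory saccades (under about 100 ms). Analyse fixation breaks after errors separately, and treat 0% coherence trials as rewarded or unrewarded.

3. Plot psychometric and chronometric curves by previous outcome. A horizontal shift suggests bias, whereas a slope change suggests altered sensitivity or caution. Split by previous choice as well, or opposite biases will masquerade as a shallower slope.

4. Regress log latency on previous outcome, current and previous coherence, direction, trial number and session. For choices, use logistic regression with signed coherence, its interaction with previous outcome, and separate terms for previous rewarded and unrewarded choices. Bootstrap whole sessions, about 1,000 times, for intervals.

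5. Control for drifting engagement, which is the main trap because errors cluster in slow, inattentive stretches. Compare the trial after each isolated error with the trial before it, using coherence-adjusted latencies, and repeat this around correct trials of matched difficulty. Trust effects on which both methods agree. For choices, stretches of picking one side can make post-error switching look like repetition. Your monkeys may not have these, so check whether error weights stay positive and flat over about seven lags, or repetition rises over consecutive errors. If so, separate engaged from disengaged trials with a latent-state model (GLM-HMM) and refit each.

6. If the task is free response, fit a drift-diffusion model with PyDDM or HSSM, letting bound, drift and non-decision time depend on previous outcome, and allowing collapsing bounds. Slower, more accurate choices suggest a higher bound, while slowing without improvement can mean reduced sensitivity too.

Count errors at each coherence before splitting further. Errors on easy trials are the most surprising to the animal but also the rarest, so pool them into easy and hard groups.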